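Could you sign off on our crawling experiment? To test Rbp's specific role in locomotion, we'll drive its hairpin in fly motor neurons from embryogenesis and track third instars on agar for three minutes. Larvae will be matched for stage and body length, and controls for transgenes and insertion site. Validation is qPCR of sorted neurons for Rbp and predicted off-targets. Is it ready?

Smaller larvae crawl more slowly, but your size matching covers that.

However, nothing tests what the manipulation is meant to leave working, and interdependent functions often go down together. Catalytic mutations in a membrane protease can spoil partner binding as well as cutting, making cutting look essential when it isn't.

Here the untested functions belong to other release proteins, and you could pin their share of a crawling defect on Rbp. In these neurons, Rbp RNAi depletes Unc-13A almost as thoroughly as unc-13 RNAi, halves its transcript or thereabouts, and reduces cac and Rim. Your validation would miss all three.

Add them as primary readouts before starting. Because you're studying behaviour, include Shaker, Shab, Hk, qvr and SKIP, excitability genes that can also fall, plus para to detect a general decline. If partners drop, attribute the crawling phenotype to the combined change.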